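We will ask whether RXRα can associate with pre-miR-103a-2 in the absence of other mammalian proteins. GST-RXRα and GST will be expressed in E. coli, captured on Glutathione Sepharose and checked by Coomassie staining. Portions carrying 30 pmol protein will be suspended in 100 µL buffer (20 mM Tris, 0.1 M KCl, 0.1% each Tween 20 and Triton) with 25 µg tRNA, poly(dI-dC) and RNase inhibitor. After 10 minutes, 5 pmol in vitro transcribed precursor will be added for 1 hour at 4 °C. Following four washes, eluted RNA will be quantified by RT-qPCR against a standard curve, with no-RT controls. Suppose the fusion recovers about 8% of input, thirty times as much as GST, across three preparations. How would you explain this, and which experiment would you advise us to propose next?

My first thought is that the RNA could stick to GST or Sepharose, but the GST beads share both and recover only about 0.27% of input. Modest loading differences cannot explain a thirtyfold gap.

If the conclusion later proved wrong despite clean controls, I would trace it to purification: a bacterial RNA-binding protein might accompany RXRα specifically. You recover 0.4 pmol RNA on 30 pmol fusion, so a contaminant at roughly 1–2% could suffice and escape Coomassie staining. However, it would have to copurify selectively each time and retain the precursor against a roughly 200-fold molar excess of tRNA. I find that less likely than binding by RXRα, which has its own nucleic acid-binding domain.

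I would therefore conclude that RXRα associates with the precursor without other mammalian proteins, most likely directly. Whether it prefers this hairpin to others remains open. Next, I would propose a gel-shift titration with labelled precursor and further purified, tag-free RXRα, competing with unlabelled precursor, an unrelated pre-miRNA, and loop or stem mutants. That would estimate affinity and locate the recognised feature, while an anti-RXRα supershift would confirm that the receptor is in the complex.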